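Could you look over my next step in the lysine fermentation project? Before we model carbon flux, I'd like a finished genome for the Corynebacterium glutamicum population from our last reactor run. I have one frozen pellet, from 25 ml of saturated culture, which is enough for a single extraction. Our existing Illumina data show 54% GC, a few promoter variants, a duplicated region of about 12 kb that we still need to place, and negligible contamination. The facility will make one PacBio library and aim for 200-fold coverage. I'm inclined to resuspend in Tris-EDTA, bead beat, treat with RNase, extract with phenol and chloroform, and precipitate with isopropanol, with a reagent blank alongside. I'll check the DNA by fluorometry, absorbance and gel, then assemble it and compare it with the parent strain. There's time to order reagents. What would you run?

The step I'd worry about is bead beating. It opens Corynebacterium well, but it risks shearing much of the DNA to around the size of your duplication or smaller. To place a dispersed 12 kb copy, you need reads that cross it and reach unique sequence on both sides, and spanning a tandem pair takes more than 24 kb. Even 200-fold coverage may not compensate if those molecules are missing. Fluorometry and absorbance would look fine, and an ordinary gel compresses long fragments into one band, so you could pass every check and still have an unresolved assembly with no pellet left.

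The rest looks sound. A GC content of 54% poses no difficulty, contamination is negligible, and 25 ml of saturated culture should provide ample DNA. Phenol and chloroform preserve long molecules if handled gently. The duplication may be present in only part of the population, but your depth should reveal any common alternative arrangement.

Gentle lysis carries its own risk, because stationary cells with a mycolic acid layer can resist lysozyme, and you can no longer weaken these ones by growing them with glycine. I expect a prolonged enzyme treatment to work, but I wouldn't let your only pellet be the first test.

I'd replace the beads with enzymatic lysis and rehearse it on a saturated, frozen pellet of the parent strain. Incubate in Tris-EDTA with 20 mg/ml lysozyme and about 250 U/ml mutanolysin for two to four hours at 37°C, then add proteinase K and 1% SDS at 55°C until it clears. Continue with your RNase, extraction and precipitation, mixing by inversion and using wide-bore tips. Once the rehearsal meets the facility's yield requirement, with most DNA above 40 kb by pulsed-field sizing, extract the reactor pellet identically and submit it for a library with inserts around 20 kb.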